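A hasty reader of plankton survey records might conclude that parts of the North Atlantic have escaped warming. Temperatures where the ships sampled can stay flat or fall while the region heats up, possibly because routes drift into colder water.

Ancient dental plaque offers a similar illusion. A gum bacterium appears to have gained virulence genes recently, because DNA from a sister species lacking them is counted under its name, especially in older samples. In each case, a trend can arise because the things being sampled have changed along the way.

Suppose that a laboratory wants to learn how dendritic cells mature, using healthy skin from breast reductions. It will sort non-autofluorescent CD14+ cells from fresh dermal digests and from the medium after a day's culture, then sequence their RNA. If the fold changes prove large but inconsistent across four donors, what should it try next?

More donors would leave one feature untouched: only cells that move can reach the second sample. Migration resembles the drifting route, and the CD14 label, like the bacterial name, covers two populations. Genes of the stationary one will appear to fall and those of the mobile one to rise, by amounts that depend on each donor's starting mixture. Unlike ship records, though, these samples are best separated before measurement.

Which cells move has to be learned by observation. In healthy dermis, CD1c+ dendritic cells can account for nearly all CD14+ emigrants, while CD1c− macrophages remain. The next experiment should therefore sort CD14+CD1c+ cells from both sources, using a fluorescence-minus-one control for each and keeping dim positives. Save the digest's CD1c− cells as a reference, to see whether the supposedly falling genes are theirs. Because laboratories report mixed results, also digest the cultured dermis and check that CD1c− cells are still there and rare among emigrants.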